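Can waiting for a stronger result lose the result? After an essential gene is deleted in mouse sperm precursors, cells lacking the protein appear within days, then die and probably aren't replaced. Late samples mostly contain escapers and understate the defect.

Likewise, bacteria making the pigment pyomelanin keep darkening after its precursor has nearly gone, probably by oxidation. Analysing a satisfyingly brown culture can point to the wrong pathway. Both experiments outlast their most informative moment.

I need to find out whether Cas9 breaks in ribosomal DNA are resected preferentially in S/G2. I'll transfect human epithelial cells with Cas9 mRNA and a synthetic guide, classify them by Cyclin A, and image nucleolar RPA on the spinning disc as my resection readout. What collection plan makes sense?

My contrast could also expire while the response runs on, although here it would be through G1 gaining signal. With I-PpoI, another nuclease that cuts these repeats, RPA is mostly confined to S/G2 for 2 hours and reaches G1 from about 4, possibly through recutting. I suspect Cas9 could likewise look indifferent to stage if I waited.

A single late fixation can mask the dependence, and I can't borrow I-PpoI's clock. I'll pilot 0, 1, 2, 4 and 6 hours, extending the series if γH2AX shows that cutting starts slowly. Inactive Cas9 will define background. My primary comparison will be the first time at which both groups are clearly damaged and S/G2 has RPA, with any subsequent G1 signal interpreted separately.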